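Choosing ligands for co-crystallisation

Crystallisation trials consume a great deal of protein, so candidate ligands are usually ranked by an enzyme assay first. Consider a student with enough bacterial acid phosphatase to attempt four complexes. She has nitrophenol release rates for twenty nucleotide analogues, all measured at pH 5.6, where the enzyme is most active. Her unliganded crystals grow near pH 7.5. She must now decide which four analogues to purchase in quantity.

The ranking should wait until all twenty have been assayed at pH 5.6, 7.5 and 8. Inhibition can strengthen severalfold away from the activity optimum, and an apparent activator can become an inhibitor, so the acidic data may exclude her best candidates. At each pH, she should measure linear, alkali-quenched, blank-corrected rates and divide by that pH's vehicle rate. She should keep every reproducible inhibitor, giving priority to those effective at 7.5. Reversal is only sparsely documented, so each analogue needs its own measurement, and inhibition does not guarantee crystals.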